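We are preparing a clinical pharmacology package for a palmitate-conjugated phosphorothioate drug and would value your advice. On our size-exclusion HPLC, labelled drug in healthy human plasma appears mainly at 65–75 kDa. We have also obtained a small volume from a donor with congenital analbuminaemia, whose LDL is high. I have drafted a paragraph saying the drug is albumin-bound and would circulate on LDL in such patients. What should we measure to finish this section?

The customary reasoning labels the peak albumin and hands its cargo to lipoproteins, but it omits albumin-sized proteins that bind the phosphorothioate backbone. Histidine-rich glycoprotein (HRG) binds at low-nanomolar concentrations even without palmitate, and could keep your peak where it is.

Start by determining dissociation constants for albumin, HRG, transferrin, HDL and LDL, using both the drug and its unconjugated parent. Quantify those carriers in the donor's plasma, because LDL will not be the only one that has changed.

For each carrier, divide molar binding-site concentration by Kd to obtain w. Its approximate share at trace drug is w/(1 + Σw). Total the shares in each elution region. Raised LDL dominates only if its weight exceeds those of its competitors.

Next, chromatograph the donor plasma with free-drug and parent controls. Repeat at therapeutic concentrations, where scarce proteins may saturate, and monitor recovery because fast-dissociating complexes can be lost.

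Support for a stationary peak is limited and comes from mice, and HRG remains unconfirmed. Write "associated with 65–75 kDa components" until selective depletion and add-back identify the carrier.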